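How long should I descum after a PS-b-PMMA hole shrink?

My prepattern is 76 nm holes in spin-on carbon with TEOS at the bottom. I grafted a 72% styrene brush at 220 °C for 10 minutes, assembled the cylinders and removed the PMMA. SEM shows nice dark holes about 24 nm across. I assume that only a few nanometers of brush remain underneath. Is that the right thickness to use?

Get a TEM cross section and measure the polymer under the opening before picking a time. You could be low by about tenfold. That brush can turn carbon PS-wetting while TEOS keeps preferring PMMA. This sounds helpful, but the floor then takes a PMMA layer of its own, and the PS tethered to it plugs the space below your cylinder. The holes still look dark from above. Run directional oxygen plasma for the measured thickness divided by your in-hole etch rate, plus overetch, and make sure enough mask survives.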